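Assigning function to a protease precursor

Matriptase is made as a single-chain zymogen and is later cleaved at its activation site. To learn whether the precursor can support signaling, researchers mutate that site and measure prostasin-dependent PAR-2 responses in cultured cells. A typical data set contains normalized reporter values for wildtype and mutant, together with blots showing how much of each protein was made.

Zymogen-locked matriptase can score as dead or functional depending on how prostasin is supplied. Soluble prostasin leaves it at background while stimulating wildtype, whereas coexpressed anchored prostasin brings both to similar levels. A successful positive control and matched blots thus offer false reassurance. Cotransfect full-length, catalytically active prostasin with matriptase, HAI-1 and PAR-2, and include inactive versions of each protease as controls. Evidence for this contrast is limited to R614Q in overexpressing cells, but any mutant silent with soluble protein should be retested this way before cleavage is declared essential.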